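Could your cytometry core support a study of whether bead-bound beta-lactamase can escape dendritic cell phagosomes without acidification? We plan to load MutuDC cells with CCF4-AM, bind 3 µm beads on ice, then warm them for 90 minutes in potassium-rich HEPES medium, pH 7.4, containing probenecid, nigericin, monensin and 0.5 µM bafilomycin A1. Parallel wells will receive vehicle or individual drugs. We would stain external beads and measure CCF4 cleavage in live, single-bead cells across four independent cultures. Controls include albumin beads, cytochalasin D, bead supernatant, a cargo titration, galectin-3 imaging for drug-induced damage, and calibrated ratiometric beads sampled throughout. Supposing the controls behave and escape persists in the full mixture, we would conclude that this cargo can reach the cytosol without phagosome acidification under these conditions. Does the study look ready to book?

My first question is whether proton pumping could outrun the drugs. A 3 µm bead has about 28 square micrometers of surface, so a closely fitting phagosome holds roughly a femtoliter of fluid, which active pumps could acidify within minutes. However, 0.5 µM bafilomycin is roughly a hundred times the concentration needed for substantial inhibition, and nigericin and monensin should dissipate residual gradients using an effectively unlimited supply of cations. Engulfment takes minutes after warming, and each phagosome starts with drug-containing medium at pH 7.4. An early acid pulse therefore seems unlikely, and the ratiometric beads test for it.

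Next I wonder whether the reporter lasts. Cells can export CCF4 appreciably over 90 minutes, but probenecid slows that loss, the readout is a ratio, and albumin beads reveal baseline drift. Substrate could also be exhausted by cleavage. A cell holds perhaps millions to tens of millions of dye molecules, and a hundred enzymes each turning over roughly ten per second would cleave about five million during the incubation. Equal signals could thus conceal unequal escape. That would matter for a claim of unchanged efficiency, but the proposed claim is only that escape occurs, and the cargo titration shows the responsive range.

Such sensitivity also makes me consider false positives. Shed enzyme is addressed by the supernatant control, while external staining and cytochalasin D tie the signal to internalization. Ionophores can swell compartments and might create their own leak, but galectin-3 imaging, individual drugs and live gating address that possibility. Very small lesions could go unseen, yet the conclusion is limited to these conditions and does not assert that the route matches the one in untreated cells.

I would book the study as planned. Provided the controls behave, I am fairly confident that the risk of hidden acidification or spurious cleavage is low, and that persistent escape would support the conclusion as worded.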